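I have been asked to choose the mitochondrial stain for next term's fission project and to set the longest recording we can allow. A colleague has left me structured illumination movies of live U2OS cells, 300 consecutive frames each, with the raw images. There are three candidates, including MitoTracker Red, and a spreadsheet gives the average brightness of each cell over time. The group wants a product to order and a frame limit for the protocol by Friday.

Both decisions depend on how long the mitochondria themselves stay visible, and the spreadsheet cannot tell me that. Light damages mitochondria, and dye that escapes can go on fluorescing in the endoplasmic reticulum (ER). A cell average counts it even after background subtraction, so I could end up ordering the leakiest stain. I need to remeasure.

1. I will check that illumination and starting brightness were matched. If reconstruction rescaled the frames, I will take intensities from averaged raw images.
2. Each cell gets a fixed outline and a nearby empty region.
3. The crucial step is a new mitochondrial mask for every frame, since the organelles move. In Fiji, I will lightly smooth a duplicate and recalculate Otsu's threshold per frame, identically for all stains. A fixed cutoff would drop fading pixels and hide loss.
4. I will inspect early, middle and late masks. Where they admit ER or miss dim mitochondria, the curve ends.
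5. From unsmoothed data, I will take means for the mask (M), cell (C), background (B) and cytoplasm outside a slightly dilated mask (O).
6. I will plot [M(n) − B(n)]/[M(1) − B(1)] against frame n beside the equivalent for C, noting the frame of 20% loss and final retention.
7. I will plot (O − B)/(M − B). A climb, early brightening, or C outlasting M suggests relocation, which I would confirm with line profiles in cells carrying an ER marker.
8. On reconstructions, I will find when mitochondrial full width at half maximum reaches 125% of its initial value, because swollen mitochondria are poor subjects for fission work.

For each stain, I will propose stopping before 20% loss or that swelling point, whichever comes first, and favor the one allowing the longest movie. The mask recipe and ratio are not validated standards, so I will nudge the thresholds and see whether my choice holds before we order.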